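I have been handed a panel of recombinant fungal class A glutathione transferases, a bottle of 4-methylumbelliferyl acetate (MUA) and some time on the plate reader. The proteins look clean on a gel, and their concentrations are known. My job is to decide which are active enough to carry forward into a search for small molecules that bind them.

The usual approach is to assay with glutathione (GSH) and count GSH-free wells as background, but here that throws away real activity. This class can cleave MUA unaided, and GSH may either speed an isoform up or hide it entirely.

I therefore need two verdicts per protein, one without GSH and one at 5 mM. I will mix 2 µM enzyme with 200 µM MUA at pH 8.0 and follow fluorescence for an hour, exciting at 355 nm and reading at 460 nm. Since GSH attacks the ester itself, each slope gets compared with a matching enzyme-free blank. A clear excess in either condition counts.

Without GSH, I should expect only a few to a few tens of micromolar product. Stray host esterase could make that much, so I need a mock purification, along with standards to show more product than enzyme.

The binding search will use inhibition of the GSH-free reaction. Proteins that GSH silences stay on my shortlist, with a GSH titration to check whether the higher blank merely buried their signal.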